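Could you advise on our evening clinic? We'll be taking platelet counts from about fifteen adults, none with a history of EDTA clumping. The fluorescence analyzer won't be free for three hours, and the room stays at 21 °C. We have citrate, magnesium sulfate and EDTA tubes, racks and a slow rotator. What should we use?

The gap before measurement matters most, because biological mixtures keep working while they wait, depleting what you came to measure. In protein binding assays, a shortened protein can decay during hours in cold cell extract, possibly through the cell's disposal enzymes, and be mistaken for a poor binder.

Your platelets can drop out of the count by clumping, making healthy people look deficient.

Gentle rotation roughly doubles citrate's three-hour loss to about 30%, so a mildly low result would probably be normal. Magnesium sulfate, though stable upright, loses a similar share when rotated. Use EDTA, whose counts barely change. If someone proves to clump in it, redraw into magnesium sulfate, keep it upright and still, inverting only at collection and analysis, and count as soon as possible.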